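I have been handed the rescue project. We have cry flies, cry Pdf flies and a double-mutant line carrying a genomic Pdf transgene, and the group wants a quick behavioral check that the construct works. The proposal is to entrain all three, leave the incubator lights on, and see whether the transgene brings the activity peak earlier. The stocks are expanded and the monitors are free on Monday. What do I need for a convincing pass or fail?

I can't make "earlier" my criterion. Without CRY and PDF, flies still see light, and their peak can fall hours after that of cry controls in dim light but hours before it in bright light. The controls barely move, so a working construct could shift activity either way.

I'll run about 30 flies per line at each of 30, 300 and 1,000 lux, measured at the tubes. I'll take cosine-fitted peaks on day two, before double-mutant rhythms fade, and compare circular means. Rescue should mean matching the controls across all three intensities.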